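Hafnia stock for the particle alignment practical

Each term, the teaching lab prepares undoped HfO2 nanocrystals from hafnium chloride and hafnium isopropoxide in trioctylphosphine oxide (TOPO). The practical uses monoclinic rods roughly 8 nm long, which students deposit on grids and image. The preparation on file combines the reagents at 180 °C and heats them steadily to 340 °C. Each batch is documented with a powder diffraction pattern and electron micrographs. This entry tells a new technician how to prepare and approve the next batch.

Gradual heating is a problem when the goal is tetragonal hafnia. That phase requires dropping the mixed solids into TOPO already at 340–390 °C, because a slow climb produces monoclinic rods. This practical calls for monoclinic rods, so follow the preparation on file. Adding the solids at full temperature would give rounded dots that are of no use for alignment.

1. Weigh 2 mmol of HfCl4 (0.64 g) and 2 mmol of hafnium isopropoxide isopropanol adduct (0.95 g) in the glovebox, and seal them together in a transfer vessel. Both react with moisture in the air.
2. Warm 10 g of degassed TOPO to 180 °C under argon in a 100 mL three-neck flask. Check the bottle label, because triphenylphosphine oxide gives prisms instead.
3. Add the solids with vigorous stirring against an argon counterflow. Work behind a shield and vent into the hood, since the reaction releases flammable and corrosive vapors.
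4. Raise the temperature at 5 °C per minute to 340 °C. Rods are thought to nucleate during this climb, under conditions that favor growth along one axis. That explanation is inferred, but the procedure is reproducible at this scale, so keep the rate as written.
5. Hold at 340 °C for two hours, the standard time for this preparation, to let the crystals grow.
6. Cool to about 80 °C and wash with acetone to separate the particles from excess TOPO.
7. Compare the diffraction pattern with a monoclinic reference, because shape alone does not prove the phase.
8. Measure a few hundred particles by transmission electron microscopy, so that a few unusual ones cannot skew the average. Approve the batch if it is monoclinic and the rods are roughly 8 by 3 nm.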